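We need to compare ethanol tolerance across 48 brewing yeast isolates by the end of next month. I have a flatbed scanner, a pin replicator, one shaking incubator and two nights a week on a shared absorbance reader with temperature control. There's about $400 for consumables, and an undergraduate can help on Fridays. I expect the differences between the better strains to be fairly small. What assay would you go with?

I'd use liquid growth curves, since pinned colonies can miss small differences. First, pin all 48 onto YPD agar with 0, 8, 10 and 12% ethanol, added after cooling. Bag each concentration separately and have your undergraduate scan them to shortlist about 12.

Run those at 25 °C in 200 µL of YPD from OD 0.1, with no ethanol and two doses that allow overnight growth, probably 6 and 8%. In unshaken wells, smaller volumes or very thin inocula can give patchy growth and noisy readings. Duplicates fit on one plate. Seal it with clear film, because ethanol evaporation can swamp strain differences, and repeat on four nights with fresh starters and shuffled positions.

Rank by growth rate relative to each strain's own control. If overnight runs prove too short, grow sealed plates in the shaker and use your slots for timed readings.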